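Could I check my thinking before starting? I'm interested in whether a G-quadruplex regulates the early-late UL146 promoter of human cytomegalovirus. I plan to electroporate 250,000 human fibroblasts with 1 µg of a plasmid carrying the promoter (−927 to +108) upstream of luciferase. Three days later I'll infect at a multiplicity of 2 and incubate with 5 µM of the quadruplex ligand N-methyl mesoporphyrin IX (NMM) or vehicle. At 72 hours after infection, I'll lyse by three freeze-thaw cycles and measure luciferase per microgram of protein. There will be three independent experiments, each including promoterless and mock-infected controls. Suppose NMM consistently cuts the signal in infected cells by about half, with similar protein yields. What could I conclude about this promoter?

I'll follow the signal from plasmid to light. The plasmid goes in three days before treatment, so delivery should match if both arms come from one electroporation. But an early-late promoter then depends on the virus entering, making immediate-early proteins and, for full activity, probably replicating its DNA. NMM is present throughout, and it can bind quadruplexes across both the GC-rich viral genome and the host genome.

How much would that need to matter? A roughly twofold fall in a limiting viral activator, or a modest delay while luciferase is accumulating steeply, could explain everything. Over 72 hours that is quite plausible. Similar protein yields argue against major cell loss but say little about the progress of infection. The promoterless plasmid measures background, and mock-infected cells lack the viral activators, so neither control separates this route from direct action on the promoter.

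Next, the transcript becomes enzyme, which must survive lysis and emit light. NMM is a light-absorbing, photosensitising porphyrin, so it could damage luciferase or mask emission. After washing and dilution, simple absorption should be far too small to halve the signal, and subdued lighting and a lysate spiked with NMM would cover the rest. Freeze-thaw losses should be similar in both arms.

I would conclude only that NMM lowers infection-driven expression from this reporter, which does not yet show that a quadruplex in the promoter regulates it. The deciding comparison is the same construct with quadruplex-disrupting substitutions, chosen to spare known factor sites, tested with and without NMM. I would add a promoter of similar kinetics lacking a quadruplex, and measure immediate-early proteins and viral DNA. If the mutant remains inducible but loses NMM sensitivity, direct regulation is supported. If it also falls by half, the effect does not require that quadruplex.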